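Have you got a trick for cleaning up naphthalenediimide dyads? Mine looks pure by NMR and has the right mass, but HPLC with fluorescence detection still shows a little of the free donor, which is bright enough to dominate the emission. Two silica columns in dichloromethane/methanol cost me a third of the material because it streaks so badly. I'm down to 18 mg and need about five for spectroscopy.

I'd try precipitation, since naphthalenediimide dyads are usually much less soluble than their free donors. Dissolve it in about 0.5 mL of dichloromethane, add 5 to 10 mL of methanol (or hexane for a greasy donor), chill and centrifuge. Wash the pellet and repeat two or three times, keeping the supernatants so nothing is lost. Test it on 2 mg first.

If donor persists, use the HPLC method that already resolves it. A semipreparative column should give you 5 mg over several injections, and even analytical runs can supply the tens of micrograms needed for fluorescence. Size exclusion on Bio-Beads in toluene or THF also gives good recovery if the dyad is roughly twice the donor's size or more. I'd skip a third silica column.

Follow the donor's fluorescence peak relative to the dyad's absorbance peak. If the dyad is quenched a thousandfold, just 0.1% free donor supplies half the light. Should the peak grow back in a collected fraction, the dyad is decomposing, so use fresh, acid-free solvent and keep it dark.

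A last trace needn't stop you. In time-resolved emission, you can fit it as a separate component fixed at the free donor's measured lifetime.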